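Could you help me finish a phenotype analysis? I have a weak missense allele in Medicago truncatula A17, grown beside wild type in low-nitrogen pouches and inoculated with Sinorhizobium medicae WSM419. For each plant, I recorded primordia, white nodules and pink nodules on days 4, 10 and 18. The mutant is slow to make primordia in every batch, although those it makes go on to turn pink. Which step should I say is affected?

Your counts point to primordium formation or a step leading to it. An early lag can mislead when a weak allele meets a suboptimal partner, such as S. meliloti 1021 on A17. You used WSM419, which is highly compatible with this host, so go ahead with the ordinary analysis. Plot each class of structure against time, and compare genotypes at each date, accounting for pouch and batch. If that supports the lag, write that the allele delays primordium formation with WSM419 under your conditions. That statement needs no further inoculation.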